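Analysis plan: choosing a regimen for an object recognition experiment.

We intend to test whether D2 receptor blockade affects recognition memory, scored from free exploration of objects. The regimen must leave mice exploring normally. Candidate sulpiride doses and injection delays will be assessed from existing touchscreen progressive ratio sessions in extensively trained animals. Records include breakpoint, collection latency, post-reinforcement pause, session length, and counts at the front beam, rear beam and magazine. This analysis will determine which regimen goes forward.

Selection will rest mainly on spontaneous activity. Object exploration is untrained, and untrained movement can be suppressed by exposure that spares well-learned, cued responses. Screening on breakpoint and latencies could therefore pass a regimen that reduces object sampling and creates an apparent memory deficit. Collection latency is no safeguard, since collection is also learned.

1. We will record separate expectations for the two kinds of behaviour. At marginal exposure, we expect stable task measures alongside reduced activity. A loss of around a quarter is plausible and would matter here. Lever-task effect sizes, which are often larger, will not be used.

2. For every zone, rate will equal count divided by session minutes, because session length depends on when the animal stops. Zones will not be pooled.

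3. Each mouse will be compared with its vehicle sessions for that drug, since baseline drift between experiments can rival a treatment effect. We will report paired differences with confidence intervals.

4. Regimens that lower activity with breakpoint intact will be classed as active and unsuitable. If stronger evidence of a task effect is needed, we will pilot a longer delay before a higher dose.

5. Breakpoint changes accompanied only by front-beam changes will be provisionally attributed to engagement. Reductions across all zones will be treated as probable motor suppression and will exclude the regimen.

6. A regimen will advance only if its intervals rule out an activity loss greater than a margin fixed beforehand. Conclusions will be checked with a second D2 antagonist and its own vehicle sessions.

The greater sensitivity of activity has a narrow evidence base, and training is only a proposed explanation. The ordering may differ with dose, delay, training length, effort or drug class, and reduced movement does not establish a central effect. We will therefore verify exploration directly in the object arena before testing memory.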